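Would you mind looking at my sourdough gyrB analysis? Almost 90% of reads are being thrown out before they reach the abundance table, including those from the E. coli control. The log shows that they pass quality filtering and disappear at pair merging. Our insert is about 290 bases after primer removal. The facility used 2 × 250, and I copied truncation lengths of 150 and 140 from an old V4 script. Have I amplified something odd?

Probably not. Your truncation lengths are the problem: 150 plus 140 is exactly 290, leaving no overlap, and DADA2 needs 12 bases by default. That explains why the E. coli control fails too, and you do not need to resequence.

- Rerun from the primer-trimmed reads, truncating at about 200 forward and 160 reverse for a 70-base overlap.
- Adjust to your quality plots, keeping the total above roughly 320. Neither value should exceed the trimmed read length, or those reads will be discarded.
- Test the control first, where most filtered reads should now merge. If they do not, check primer removal and the actual insert length.

Discard the current abundance table, since the survivors are probably biased towards short or off-target products.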